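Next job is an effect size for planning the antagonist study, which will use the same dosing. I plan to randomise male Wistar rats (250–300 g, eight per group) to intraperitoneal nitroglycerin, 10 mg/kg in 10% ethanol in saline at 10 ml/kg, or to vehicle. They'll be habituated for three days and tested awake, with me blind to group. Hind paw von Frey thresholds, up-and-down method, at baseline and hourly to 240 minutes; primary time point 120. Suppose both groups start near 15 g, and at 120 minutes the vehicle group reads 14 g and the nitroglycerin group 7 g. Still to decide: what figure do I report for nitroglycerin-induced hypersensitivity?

Report a withdrawal threshold 7 g lower than vehicle at 120 minutes, which is a 50% reduction. Adjusting for baseline gives the same figure, since the nitroglycerin group fell by 8 g and the vehicle group by 1 g.

Could the ethanol be distorting this? The dose works out at roughly 0.8 g/kg, enough for mild early sedation or analgesia, but much of it will have cleared by two hours. Both groups receive the same amount, and the vehicle rats stay within 1 g of baseline, so neither ethanol nor injection irritation explains a halving of threshold. The antagonist study will also use this formulation, making this the right contrast to plan from.

I'll give the difference with its 95% confidence interval and each group's standard deviation, analysing log thresholds with baseline as a covariate. For sample size, 7 g is the window for complete reversal. To detect half reversal, I'll power for about 3.5 g, from 7 to 10.5 g, using the spread observed in the nitroglycerin group.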